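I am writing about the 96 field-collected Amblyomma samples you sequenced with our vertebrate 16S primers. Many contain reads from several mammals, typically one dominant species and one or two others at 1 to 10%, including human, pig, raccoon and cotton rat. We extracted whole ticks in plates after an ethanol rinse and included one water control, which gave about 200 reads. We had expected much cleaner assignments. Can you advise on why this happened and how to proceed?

The likeliest cause is background contamination competing with very scarce host DNA. Human and pig commonly come from handling and reagents, and ethanol doesn't remove surface DNA. Raccoon and cotton rat are plausible hosts, but minor reads could reflect well-to-well transfer, index misassignment or, sometimes, earlier or interrupted meals.

First, check which species are in the water control and whether minor reads track strongly positive neighboring wells or shared indexes. Treat dominant wildlife assignments as provisional, exclude human, and flag pig unless independently confirmed.

Then reamplify about 20 extracts in triplicate with unique dual indexes and a human blocker, accepting species found at least twice and well above controls. Extraction contamination will also repeat, so wash new ticks in 1% bleach for a minute, rinse well, and extract in individual tubes with one blank per 12.

Questing adults may retain both larval and nymphal host DNA, so keep two confirmed hosts without assigning stages. This is uncertain in Amblyomma, so check whether mixtures are commoner in adults than nymphs.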